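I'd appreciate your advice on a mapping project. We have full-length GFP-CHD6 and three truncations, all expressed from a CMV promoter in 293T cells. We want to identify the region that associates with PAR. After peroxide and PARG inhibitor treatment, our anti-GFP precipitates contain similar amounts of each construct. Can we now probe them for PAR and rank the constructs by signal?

Hold off on ranking them. Cells with surplus CHD6 make very little PAR, even under PARG inhibition, and your truncations may differ in this effect. A fragment could look like the best binder simply because its cells still produce polymer.

Begin with whole-lysate PAR blots for every construct and GFP alone. Give each 5 µM PARG inhibitor, with or without 1 mM peroxide, for an hour. If any construct suppresses induction, test them all against the same external supply.

To do that, bind 50 µL of 10 µM biotin-PAR to streptavidin-agarose for 30 minutes at 4°C, preparing biotin-only beads alongside. Block for 15 minutes with 80 µM biotin and rinse twice. Skip the peroxide, and make extracts containing protease, PARP and PARG inhibitors. Tumble 2 mg of each with 5 µL of packed beads for two hours at 4°C, wash up to five times, and elute in hot SDS buffer.

Blot for GFP and judge recovery against each input. Include GFP-CHD4 and plain GFP as positive and negative controls. Any region you identify could still bind through a partner.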